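In heat-killed *Halobacterium salinarum* R1, standard propidium monoazide (PMA) treatment in brine suppresses the qPCR signal only weakly. Even in reduced salt, strong suppression needs both EDTA and a long PCR target. PMA is a light-activated dye meant to block amplification from membrane-damaged cells, so weak suppression counts some dead cells as alive and overstates low survival.

Suppression is measured in threshold cycles: ΔCt = Ct(with PMA) − Ct(without PMA). Use EDTA and a long target together in reduced salt to get about ten cycles or more, roughly a thousandfold, without suppressing unstressed live cells' signal.

High salt itself weakens PMA, even on purified DNA. EDTA disrupts the cell's protein coat, which may help the dye enter dead cells.

This recipe works, though its buffer and lighting aren't established as better than alternatives.

1. Gently resuspend pelleted cells in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. These cells don't tolerate less NaCl.
2. Add EDTA to 5 mM, or 20 mM for biofilms. After 10 minutes, confirm microscopically that live rods have rounded.
3. Split the sample. Add PMA to one half at 50 µM, or 100 µM for biofilms.
4. Keep both halves dark for 10 minutes. Illuminate for 40 minutes, 0.5 cm from 470 nm LEDs, shaking gently on ice.
5. Lyse 5 µl in 45 µl water. Use 1 µl per 10 µl qPCR, amplifying a 579 bp 16S target.

Calibrate with mixtures containing 0, 25, 50, 75, 90, 99, 99.9 and 100% heat-killed cells. Dead cells with intact membranes still count as alive.

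Purified DNA in water is strongly suppressed even with a roughly 100 bp target and needs no changes. The recipe also detects this strain's killing by copper or zinc. Performance isn't established for other killing methods, halophiles or salty samples, so check those first. For stressed cells, compare live/dead staining before and after steps 1 and 2, since handling damage would understate survival.

To check your protocol, run live and killed cells (70°C, 10 minutes) with and without PMA. If live ΔCt is near zero and killed ΔCt is at least 10, keep it. If killed ΔCt is lower, use the full recipe. If it stays low, test purified DNA in water and in buffer with the long target. Failure in both points to the dye or lamp, while failure only in buffer implicates the buffer. If both work, try adjusting EDTA and PMA doses. If live ΔCt rises, first try less EDTA or PMA, and recheck both controls before measuring survival.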